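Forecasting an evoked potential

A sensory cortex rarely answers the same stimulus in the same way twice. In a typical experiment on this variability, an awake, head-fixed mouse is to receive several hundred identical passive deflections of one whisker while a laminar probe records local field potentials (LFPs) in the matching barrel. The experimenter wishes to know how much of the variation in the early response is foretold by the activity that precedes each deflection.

Choose the frequency band of the synchronization ratio separately for each recording, by cross-validation. The traditional ratio, 1–5 Hz power over 1–50 Hz power, was inherited from anesthetized preparations. In awake mouse barrel cortex it predicts above chance when combined with prestimulus voltage, so nothing looks amiss, yet it understates predictability. Tuning raises held-out variance explained by about half. The best numerator is typically around 1–27 Hz and sometimes extends to 40 Hz. One possible reason is that quiet and active wakefulness differ at frequencies well above 5 Hz.

A single LFP channel near layer 4 is sufficient. Once the band is tuned, combining channels from the probe adds nothing, and current source density performs worse.

1. Reserve 30% of the trials for testing. Avoid filters that spread the response backward into the prestimulus period.
2. Cut out the first 25 ms of each layer 4 response and subtract the voltage at onset. Describe the waveforms with two principal components, and divide each component's weights into quintiles.
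3. Calculate activation in millivolts, as the mean LFP over the last 10 prestimulus milliseconds minus the mean from −1000 to −200 ms.
4. Compute the spectrum of the 2 s before each stimulus. Divide power between 1 Hz and a candidate upper limit by power at 1–50 Hz, for limits from 5 to 40 Hz.
5. For every candidate, train a classifier to predict each component's quintile mean from activation and the ratio. A Gaussian-kernel support vector machine with scale 3 and box constraint 1 is suitable.
6. Pick the band by five-fold cross-validation within the training trials.
7. Score variance explained on the reserved trials, and repeat with shuffled labels to establish chance.

Even a well-tuned model leaves most of the variability unexplained. Report the reserved-trial score of the tuned model as the estimate for each recording, together with its band and chance level.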